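How much does a probe tell me about forms it wasn't designed for? I've been reading about papillomavirus integration, which PCR detects as the loss of a short stretch of viral DNA. Genomes broken elsewhere keep that stretch, so those integrations go uncounted.

Then there are live actin stains. SiR-actin works in eukaryotic cells but scarcely marks Lokiarchaeum, probably because its affinity for the archaeal protein differs. In both cases recognition is narrower than the category being measured, and whatever falls outside seems missing.

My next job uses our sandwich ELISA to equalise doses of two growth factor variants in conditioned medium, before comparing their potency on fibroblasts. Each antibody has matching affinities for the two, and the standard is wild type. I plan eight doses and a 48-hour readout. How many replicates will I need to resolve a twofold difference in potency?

My wild-type curve is like the expected breakpoint or the familiar actin: it vouches for one form. If the mutant responds weakly in the ELISA, I'll add too much and call it more potent. If it responds strongly, I'll make the opposite mistake. Replication would only make either error more convincing.

I needn't replace the probe, though, provided that the mutant gives a usable curve. A sandwich can be off about fourfold between variants with matching affinities, possibly because being captured changes the faraway detection site, and linear dilutions won't expose it. Calibration therefore comes first. I'll purify both from our usual host and process, quantify by A280, and give each its own curve in medium. After checking spike recovery at five levels over several days, I'll set the doses from those curves and size the experiment from a pilot.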